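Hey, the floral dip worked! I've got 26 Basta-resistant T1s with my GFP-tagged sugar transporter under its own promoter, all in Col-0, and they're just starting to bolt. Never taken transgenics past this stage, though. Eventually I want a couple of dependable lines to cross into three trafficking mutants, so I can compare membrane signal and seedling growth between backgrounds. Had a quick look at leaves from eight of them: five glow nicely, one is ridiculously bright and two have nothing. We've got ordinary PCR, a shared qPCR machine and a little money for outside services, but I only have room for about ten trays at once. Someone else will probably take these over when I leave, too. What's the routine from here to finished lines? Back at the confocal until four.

The routine is to find single-locus lines in the T2, get homozygotes in the T3, and keep two or three independent lines with moderate, stable expression. For now, number and sleeve all 26, check the rest for GFP, and harvest each separately. Take about 12 forward, skipping the dark ones and the very bright one, which risks silencing and mislocalisation.

Plate about 100 T2 seeds per line on half-strength MS with 10 mg/L glufosinate, which saves tray space. Keep lines giving three resistant to one sensitive, with even membrane signal and normal growth. Grow ten resistant plants from each of the best six, harvest individually, and plate about 50 T3 seeds per plant. Roughly a third of the families will be fully resistant, and those are your homozygotes. Drop any whose signal has faded or gone patchy. Allow five to six months.

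A 3:1 ratio can hide tandem copies, so use qPCR against a single-copy gene to favour low-copy lines. I'd spend the money on nanopore sequencing of the best three, which locates the insertions and can reveal rearrangements. You can then avoid lines that disrupt a gene or sit near your trafficking loci, and design flanking primers to score zygosity in crosses. TAIL-PCR is the cheaper alternative. If you have a transporter knockout with a phenotype, check that the fusion rescues it.

Cross the same two lines into all three mutants, so insertion position stays constant. From each F2, keep mutant and wild-type siblings homozygous for the reporter, and compare their progeny without Basta at identical confocal settings. Genotype by PCR, especially with SAIL mutants, which usually carry Basta resistance too. T-DNA mutants can also silence reporters, so check transcript levels before attributing dim signal to trafficking.

For your successor, leave bulked dry seed, the plasmid map, primers, segregation counts and reference images, all filed under the original T1 numbers.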